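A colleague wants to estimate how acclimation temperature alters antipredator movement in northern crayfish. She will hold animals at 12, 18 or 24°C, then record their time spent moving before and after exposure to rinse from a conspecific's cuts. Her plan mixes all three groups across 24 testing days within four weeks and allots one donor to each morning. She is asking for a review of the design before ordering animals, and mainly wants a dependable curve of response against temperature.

Most people would begin as she does, with a new donor every morning, because freezing is said to inactivate alarm cue. That costs 24 animals and builds her curve from 24 different preparations. In fact, northern crayfish cut-site rinse still reduces movement after about a month at −20°C, even when diluted to one donor per 10 L. The picture is not consistent between laboratories, so I recommend trying the following on a pilot batch while her animals acclimate.

She should euthanize a minimum of three donors, covering both sexes. Each is cut across the palms of both claws and between abdominal segments 1–2, 3–4 and 5–6. Every cut has two faces, and each face gets a 10 mL flush of water, yielding 100 mL per animal. The rinse is filtered, pooled and frozen without delay in one-day portions, for use within about a month. Pooling gives every temperature group the same donors, although she shouldn't count on it to tighten her error bars.

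Each portion is thawed, made up to one donor per 1–10 L and used within 3.5 hours, at 20 mL for every 10 L in the tank. Near one donor per 100 L, she should expect no response.

The pilot should compare four-week-old rinse at her chosen dilution with equally dilute fresh rinse and with water. She should add food odour ahead of both observation periods to sustain activity, and express each animal's movement relative to its baseline. This check matters most, because a faded cue could flatten her curve and suggest that temperature has no effect.

Failure of both rinses would call for another look at the dose and assay. A weaker response to thawed rinse would call for less dilution or her original plan. If thawed rinse is as effective as fresh and more effective than water, she should build the curve using one frozen pool.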